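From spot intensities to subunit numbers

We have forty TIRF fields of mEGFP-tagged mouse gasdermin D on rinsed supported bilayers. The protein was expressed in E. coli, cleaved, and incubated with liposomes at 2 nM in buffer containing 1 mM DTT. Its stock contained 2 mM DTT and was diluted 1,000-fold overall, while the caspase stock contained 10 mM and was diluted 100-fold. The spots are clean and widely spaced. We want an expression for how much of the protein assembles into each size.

The pairing of millimolar DTT with nanomolar protein matters here, because it can suppress the stable binding that makes an assembly visible.

Let a(n) be the abundance of species with n subunits, and r(n) their probability of remaining on the membrane. Ignoring dark tags initially, density after a dilution D is proportional to S/D, where S = Σ a(n)r(n). The observed size fractions are p(n) = a(n)r(n)/S.

Multiplying every r(n) by the same small number lowers density but cancels out of p(n). A histogram can therefore look normal after most of the signal has gone. We must first compare D × spots/area, under conditions that preserve binding.

That means omitting DTT, and likewise TCEP and 2-mercaptoethanol. Carryover equals stock concentration divided by dilution, so our stocks would still contribute 2 mM/1,000 + 10 mM/100 = 102 µM. With no safe level established, we should exchange them into neutral HEPES-buffered saline.

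Retention may also depend on S-acylation, which E. coli expression does not exclude. Test it by N-ethylmaleimide blocking, hydroxylamine cleavage, thiol capture and immunoblotting, with C192A and hydroxylamine-free controls. A positive result would not prove that DTT acts by deacylation.

Because r(n) depends on anionic lipid and a(n) on concentration, fix both. Incubate 2 nM cleaved protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, and only then dilute and form bilayers. Include uncleaved protein for background and a 1 mM DTT sample. The fractional loss is 1 − (corrected density with DTT)/(corrected density without). Measure it yourself, as laboratories have not all seen the same effect.

Now fit Gaussians at integer multiples of monomer brightness. If a tag fluoresces with probability f, an n-mer shows k tags with probability C(n,k)f^k(1−f)^(n−k). Fitting these probabilities to the peak areas, allowing for invisible spots with k = 0, gives p(n). Expect mostly dimers and trimers, and remember that these fractions describe retained assemblies only.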